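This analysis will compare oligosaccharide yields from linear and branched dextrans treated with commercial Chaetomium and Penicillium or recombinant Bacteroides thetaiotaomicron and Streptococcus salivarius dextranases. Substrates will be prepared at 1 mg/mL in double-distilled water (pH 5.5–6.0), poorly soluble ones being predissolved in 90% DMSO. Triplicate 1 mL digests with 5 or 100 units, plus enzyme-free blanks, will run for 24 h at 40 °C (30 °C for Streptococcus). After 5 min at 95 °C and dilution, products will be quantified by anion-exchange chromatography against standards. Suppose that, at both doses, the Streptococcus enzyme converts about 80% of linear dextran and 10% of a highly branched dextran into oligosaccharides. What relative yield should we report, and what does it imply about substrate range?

Anion-exchange chromatography, normally with amperometric detection, registers separated, oxidisable sugars. Without hydrolysis, digests would resemble the blanks, and sugars introduced with the enzyme would rise with dose on both substrates. Neither pattern fits these results.

Unbuffered water could suppress activity if its pH were unsuitable. However, pH 5.5–6.0 is reasonable for a streptococcal dextranase, and 80% conversion of linear dextran demonstrates activity in this medium. Partial inhibition by a substrate-specific pH shift or residual DMSO is also unlikely to explain the gap, because twenty times more enzyme should then raise the 10% yield. The plateau points to exhaustion of accessible sites.

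The readout could miss large branched fragments, and branched oligosaccharides may respond differently from linear standards. This could shift the estimate, but erasing the difference would require an eightfold undercount, which is unlikely for resolved short products. Large fragments properly fall outside oligosaccharide yield, although their presence would mean that some additional cleavage occurred.

The branched dextran should be reported as giving about 12.5% of the linear dextran yield, or one eighth, at both doses. The Streptococcus enzyme therefore digests linear dextran extensively but this highly branched dextran only to a limited extent, consistent with a need for uninterrupted stretches of α-1,6-linked glucose.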